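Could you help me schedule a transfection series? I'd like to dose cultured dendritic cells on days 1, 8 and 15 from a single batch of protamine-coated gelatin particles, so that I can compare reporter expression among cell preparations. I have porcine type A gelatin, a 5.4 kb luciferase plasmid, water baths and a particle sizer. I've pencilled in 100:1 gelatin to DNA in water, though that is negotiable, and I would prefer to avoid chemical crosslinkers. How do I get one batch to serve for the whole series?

Most people would melt the gelatin, add the plasmid at once, and worry about storage afterwards. At your proposed 100:1, that compromises the batch from the start. Particles mixed at 55 °C are over twice the size of those mixed at 37 °C or room temperature, and much more varied, so every dose would come from a coarse, uneven stock.

I would move to 30:1, where the storage procedure is known to work and assembly succeeds with plasmids of your length. The effect of hot mixing is an open question at that lower ratio, but avoiding it costs only a short wait.

On day 0, dissolve gelatin at 3 mg/mL in purified water at 55 °C. Move it to a 37 °C bath and wait until the liquid itself has reached that temperature. Warm your plasmid, at 100 µg/mL in water, alongside it. Only then combine equal volumes and vortex at top speed for 1 minute. The pH should be about 6.2, and your sizer should read a little below 200 nm. Don't compromise on 50:1, which is almost neutral in charge and aggregates.

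Now bring the heat back. Hold the assembled particles at 55 °C for 30 minutes, chill them rapidly, and keep them at 0 °C for 5 minutes. Do this four times in all, then apply your protamine coat. You need no crosslinker.

This treatment is what carries the particles through to your later doses. Without it, coated particles enlarge within days, which would confound cell preparation with particle size. With it, they keep their size for three weeks, and the cycling leaves transfection of cultured dendritic cells about the same.

Make enough on day 0 for all three doses, keep it in water at 4 °C, and draw on it on days 1, 8 and 15.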